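A hasty reader sees a narrow confidence interval and declares one brain-scan cleaning pipeline the best. But a cleaner such as ICA-AROMA begins from a random seed, and another seed can reverse the ranking. An interval obtained by resampling participants from one run leaves this out.

Likewise, the best reconstruction of an organism's RNA transcripts under one quality score may be among the worst under another, because the scores forgive different faults. Each verdict seems secure only while one choice goes unchanged.

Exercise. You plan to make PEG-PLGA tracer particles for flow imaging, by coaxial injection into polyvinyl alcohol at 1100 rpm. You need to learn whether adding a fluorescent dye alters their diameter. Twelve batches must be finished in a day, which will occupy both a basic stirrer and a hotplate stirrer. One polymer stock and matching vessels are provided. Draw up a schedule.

Solution. The stirrer corresponds to the seed or the score. If dyed batches all use one machine, its influence will be attributed to the dye, and a harmless label might be rejected or a troublesome one accepted. Seeds give random draws that can be averaged. Stirrers are more like the scores, differing systematically, so examine the answer under each.

At identical settings, two models can give mean diameters about a third apart. Evidence is scant, the cause is unconfirmed and the direction must be measured locally. Neither replicate agreement nor a speed-scaling estimate substitutes for that measurement.

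Schedule three dyed and three plain batches on each stirrer, holding bar and needle dimensions constant. Using batch means, fit log(mean diameter) = dye + stirrer + interaction. Check any dye effect within both stirrers, and give separate estimates if they disagree.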